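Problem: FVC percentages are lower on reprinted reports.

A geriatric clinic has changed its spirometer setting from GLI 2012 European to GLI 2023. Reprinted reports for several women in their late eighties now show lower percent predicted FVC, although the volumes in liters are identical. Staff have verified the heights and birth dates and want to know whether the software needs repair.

This drop is expected. For average heights, the newer FVC prediction exceeds every 2012 group's from around 78 in women and 91 in men. Pooling does not guarantee an intermediate value. GLI 2023 used the same group weights at all ages and seems to have absorbed the heavily European makeup of its oldest sample, though this remains unconfirmed.

Calculate both predictions outside the spirometer. If the reprinted percentage equals the original × old prediction / new prediction, the conversion is working. Note the equation change in the chart and compare visits using one reference.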